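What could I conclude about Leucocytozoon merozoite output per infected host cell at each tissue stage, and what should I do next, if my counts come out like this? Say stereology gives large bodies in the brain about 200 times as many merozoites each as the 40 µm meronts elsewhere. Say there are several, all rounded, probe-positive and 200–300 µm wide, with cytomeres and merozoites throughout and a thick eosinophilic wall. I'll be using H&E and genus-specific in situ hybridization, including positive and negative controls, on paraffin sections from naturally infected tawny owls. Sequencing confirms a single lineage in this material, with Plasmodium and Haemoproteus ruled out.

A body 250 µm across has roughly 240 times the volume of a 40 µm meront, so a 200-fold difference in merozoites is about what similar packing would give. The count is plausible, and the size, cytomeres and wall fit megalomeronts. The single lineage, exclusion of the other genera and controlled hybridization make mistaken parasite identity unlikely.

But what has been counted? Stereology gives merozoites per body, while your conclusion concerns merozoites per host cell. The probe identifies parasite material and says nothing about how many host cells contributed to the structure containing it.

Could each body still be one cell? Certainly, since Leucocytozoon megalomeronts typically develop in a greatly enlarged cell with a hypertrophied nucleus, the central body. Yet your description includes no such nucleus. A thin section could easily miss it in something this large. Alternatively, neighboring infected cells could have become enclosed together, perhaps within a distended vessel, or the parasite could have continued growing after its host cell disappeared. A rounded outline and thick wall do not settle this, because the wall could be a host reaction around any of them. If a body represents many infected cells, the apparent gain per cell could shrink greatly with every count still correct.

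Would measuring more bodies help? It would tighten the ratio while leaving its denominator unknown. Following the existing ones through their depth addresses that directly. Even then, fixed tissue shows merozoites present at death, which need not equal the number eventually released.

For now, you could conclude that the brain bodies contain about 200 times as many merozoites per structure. You could not yet name their stage, because that depends on whether the wall is a capsule or a vessel, and no reasoning from size or shape will tell you. It has been found experimentally that ordinary meronts can crowd inside a vessel and look like one megalomeront a few hundred micrometers wide. Such observations are few, so this is a possibility to exclude, and its likelihood here is unknown. Searching only for a host nucleus would leave it open whenever you found none.

Next, cut serial sections through these bodies and add smooth muscle actin staining beside the H&E and hybridization, with normal vessels in the section as your control. Look for a labeled wall, host cells lining its inner face, enclosed erythrocytes and branches joining nearby capillaries. If the staining and anatomy agree on a vessel, treat each body as a cluster of meronts and drop the 200-fold claim per cell. If you instead find one enlarged cell with a central body, report its merozoite content per cell. Otherwise, leave the stage undetermined.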